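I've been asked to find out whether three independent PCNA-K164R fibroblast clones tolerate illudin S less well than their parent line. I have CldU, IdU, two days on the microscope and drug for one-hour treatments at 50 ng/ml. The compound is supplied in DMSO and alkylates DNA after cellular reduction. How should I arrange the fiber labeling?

There is an intermediate step between what I add and what I measure. Where a result has to accumulate through such a step, an early sample can be blank although everything is working. Tobacco relatives engineered to make bioplastic are like this: leaves picked when fluorescent reporters peak can seem inactive, probably because the polymer builds up so much more slowly.

My counterpart of the polymer is DNA damage, which probably keeps forming after the drug is washed away. Certainly the effect on replication takes hours to develop. If I label at washout to get tidy two-color fibers, I'll see only slight shortening and may call defective clones normal.

So I'll give up contiguity to allow for the lag. I'll label undamaged cells with 25 µM CldU for 30 minutes, wash, treat, and wash again. After three hours in plain medium, they'll get 250 µM IdU for 30 minutes. I'll measure the colors separately and compare their medians, with a DMSO control on the same schedule for every line.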